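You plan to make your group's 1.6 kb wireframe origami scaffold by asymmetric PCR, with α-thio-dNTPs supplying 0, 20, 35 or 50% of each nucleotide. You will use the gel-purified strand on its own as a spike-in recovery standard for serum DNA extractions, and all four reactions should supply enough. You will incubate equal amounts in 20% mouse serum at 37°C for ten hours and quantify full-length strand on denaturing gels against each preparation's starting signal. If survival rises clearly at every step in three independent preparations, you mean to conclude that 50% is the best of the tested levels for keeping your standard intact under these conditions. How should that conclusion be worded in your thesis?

We have a sensible mechanism behind the expected trend, since phosphorothioate linkages slow many nucleases and greater substitution leaves fewer easily cut sites. Still, suppose 50% later proved not to be the best level. Our likeliest mistake would have been trusting that a stronger surviving band means more intact strand. Sulfur substitution could alter staining, and the preparations could differ in purity. But each is compared with its own starting signal, so a constant difference in brightness cancels, and denaturing gels expose internal cuts that folding might conceal.

We can push harder by remembering that phosphorothioate DNA sticks to serum proteins. That could hold material in the wells or lose it during handling. However, it should penalize the most substituted strand, working against the trend we are supposing, and any protection that binding provides is real protection in this serum. Losing a few terminal nucleotides would be invisible at 1.6 kb, but full length on a gel is ordinarily understood within that resolution.

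Could a lower level be better for some other reason? Heavy substitution can reduce PCR yield and weaken duplexes, which might matter if we were folding origami. We are using the strand alone, though, and all four reactions should supply enough. Extraction efficiency is a different property from the one being claimed. Nor are we asserting an optimum beyond the tested range, and a clear rise at every step in three independent preparations makes a lucky batch implausible.

If the results come out as described, we can confidently keep the conclusion: "Of the α-thio-dNTP proportions tested in synthesis (0, 20, 35 and 50%), 50% best preserved the full-length standard after ten hours in 20% mouse serum at 37°C, as measured by denaturing gel electrophoresis. Survival increased at every step in three independent preparations."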